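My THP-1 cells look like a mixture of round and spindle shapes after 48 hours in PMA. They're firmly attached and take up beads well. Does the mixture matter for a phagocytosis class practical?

No, the mixture doesn't matter. THP-1 cells commonly show both round and spindle shapes after PMA, and firm attachment with good bead uptake is exactly what you need for a practical. Keep the same PMA concentration and seeding density for the class batch.

If the timetable allows, wash off the PMA and rest the cells in fresh complete medium for 24 hours, which lets the activation settle and often improves spreading. If it doesn't, use them as they are. Prepare a few spare wells or coverslips, and have students pipette against the wall of the well, since rough washing and drying out are the usual ways to lose cells.

Keep your current bead conditions too, or start from about ten beads per cell for an hour at 37°C if you need to standardise them. Include a control kept on ice, where beads bind but are barely internalised, so that students can see how easily attachment is mistaken for uptake. Cytochalasin D at about 5 µM, added 30 minutes before the beads and left in, is a good alternative if you want to show that uptake needs actin.

Ask students to score about 100 cells across several random fields, whatever their shape, because beads are easier to count in flat cells and people tend to favour those. It is also worth fixing a few coverslips from this batch in 4% paraformaldehyde for 15 minutes and keeping them in PBS in the fridge, away from light, so that any group that loses its cells still has something to count.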